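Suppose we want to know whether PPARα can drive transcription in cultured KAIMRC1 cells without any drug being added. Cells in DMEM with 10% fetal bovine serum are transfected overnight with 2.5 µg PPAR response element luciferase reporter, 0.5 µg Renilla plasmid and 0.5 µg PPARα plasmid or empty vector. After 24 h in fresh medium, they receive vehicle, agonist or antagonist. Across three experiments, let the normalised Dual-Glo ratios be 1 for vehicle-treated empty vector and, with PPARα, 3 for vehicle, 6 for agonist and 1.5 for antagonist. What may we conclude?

The Dual-Glo ratio measures firefly enzyme made from the response element reporter relative to Renilla enzyme made from a control promoter. If the introduced PPARα were inactive without a drug, vehicle-treated cells carrying it would read about 1, like the empty vector, and rise only with agonist. Instead they read 3. Basal promoter activity and endogenous receptors are already included in the empty vector value, and the total amount of DNA is matched.

One possible source of the extra signal is the serum, which carries fatty acids that can activate PPARα. These could plausibly account for much of the threefold rise, as could lipids made by the cells. However, both groups receive the same serum, and a serum ligand acting on the introduced receptor is still PPARα driving transcription without an added drug. This would matter only for a claim that the receptor needs no ligand, or that the cells supply their own, and the question makes neither claim.

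The ratio could also rise because PPARα expression lowers Renilla. To explain the result, Renilla would have to fall by about two thirds while firefly was spared, which would be obvious in the raw counts. The pharmacology also makes this unlikely, since the agonist doubles the ratio and the antagonist removes three quarters of the excess over empty vector, just as expected for a receptor acting at its response element.

The results therefore support the conclusion that transfected PPARα drives transcription from this reporter in KAIMRC1 cells without any added drug, at about three times the empty vector level in medium containing 10% serum. That activity is submaximal and largely reversible by antagonist. The experiment leaves open what sustains it and how active the endogenous receptor is at native genes.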